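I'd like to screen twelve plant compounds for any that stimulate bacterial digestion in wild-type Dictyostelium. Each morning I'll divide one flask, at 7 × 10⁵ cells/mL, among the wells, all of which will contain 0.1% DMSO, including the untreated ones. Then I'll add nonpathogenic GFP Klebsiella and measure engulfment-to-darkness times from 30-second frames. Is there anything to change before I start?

Solvent effects would be most people's first query, but your DMSO is equal throughout. My concern is that you are hunting for stimulants in a system already running at high speed. With so little delay left to remove, active and inactive treatments bunch together.

Amoebae from that flask will destroy Klebsiella in 3–5 minutes unaided. Inhibitors would stand out, while the compounds you want could be discarded as duds.

Give the screen a slower starting point by letting the flask reach 2–5 × 10⁶/mL. This can lengthen the untreated half-life to about 17 minutes while leaving ingestion apparently normal. The effect needs calibrating locally, so first run solvent-only cells from 0.7, 2, 3.5 and 5 × 10⁶/mL. Use the lowest density with a 15–20 minute median and normal motility and feeding. Supply every well from that culture, keep a solvent control in each run, and report hits as accelerating digestion in dense cultures.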